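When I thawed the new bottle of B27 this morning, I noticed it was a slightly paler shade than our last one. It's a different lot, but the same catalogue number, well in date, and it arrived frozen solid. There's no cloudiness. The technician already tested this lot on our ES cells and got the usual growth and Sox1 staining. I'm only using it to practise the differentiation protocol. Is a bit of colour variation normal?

Yes, a little colour variation between B27 lots is normal. It contains a lot of bovine serum albumin, whose tint varies from batch to batch, and a slightly paler shade doesn't tell you anything about its performance.

Your bottle arrived frozen, is clear and in date, and the lot has already given the usual growth and Sox1 staining on your own cells. That's the test that matters, so go ahead and use it.

While it's thawed, mix it gently and freeze whatever you won't need in the next week or so as single-use aliquots at minus 20°C, protected from light. Jot down the lot number too, so that if your practice runs go well you can use the same lot for the real experiments.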